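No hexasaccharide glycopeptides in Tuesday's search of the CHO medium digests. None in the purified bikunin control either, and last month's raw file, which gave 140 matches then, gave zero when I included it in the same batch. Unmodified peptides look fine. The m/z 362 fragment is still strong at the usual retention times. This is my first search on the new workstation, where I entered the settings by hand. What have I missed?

It's almost certainly a search setting, most likely the hexasaccharide modification. The old file failing clears the prep and instrument, and m/z 362 says the glycopeptides are there.

The quickest fix is to import last month's parameter file, often saved with the results, along with any custom modification definitions. Otherwise, check these in order:

- The mass or composition may be wrong. The unsulfated residual hexasaccharide adds 993.2809 Da, the monosulfated 1073.2377 and the disulfated 1153.1945. Forgetting that chondroitinase leaves an unsaturated uronic acid puts you 18.0106 Da too high.
- The modification may be defined but not applied. It must be selected as variable on serine, with modification count and mass limits that allow it.
- The fragmentation rules may be missing. HCD largely strips the glycan, so the search needs the neutral loss or labile setting to match bare peptide fragments.
- A filter may be hiding the matches. Look in the unfiltered output, and restore the old score thresholds if they're there.

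Test on last month's file against a small database, changing one thing at a time. If it still gives zero, take one previously assigned spectrum and subtract the bare peptide mass from its neutral precursor mass, which should match your entry. Rerun the batch once the full search returns about 140 again.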